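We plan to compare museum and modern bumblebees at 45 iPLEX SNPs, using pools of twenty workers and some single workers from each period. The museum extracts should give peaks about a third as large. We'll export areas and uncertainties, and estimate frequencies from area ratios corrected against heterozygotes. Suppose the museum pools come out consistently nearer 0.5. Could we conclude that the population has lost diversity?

Your groups differ in signal strength as well as in age, and you are comparing them by a proportion. A given amount of background takes a larger share of a faint measurement, so the fainter group can look more evenly mixed even when the two are identical.

This platform often assigns a small area to an allele that isn't there, probably because of baseline noise. As a simple ratio, a false area of 2 beside a real 30 suggests a minor allele at 6%, but beside 10 it suggests 17%. Weak museum peaks could therefore imitate the very loss you are looking for. I can only suspect this for your bees, but that result alone wouldn't establish a decline.

The single workers provide the test. Reduce each area by its own uncertainty, giving x for A and y for B. Leave out assays with x + y below about 3, set negatives to zero, and plot intensity against p = atan2(y, x)/(π/2), with and without the reduction. If the suspicion is right, faint homozygotes should move outward and cluster more closely, while heterozygotes barely move.

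Treat the pools likewise, then interpolate between the AA, AB and BB means as 0, 0.5 and 1, since heterozygotes alone can't correct displaced ends. Use each period's own means where numbers permit, and confirm apparently lost alleles in individual bees, as subtraction can remove a weak real peak.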